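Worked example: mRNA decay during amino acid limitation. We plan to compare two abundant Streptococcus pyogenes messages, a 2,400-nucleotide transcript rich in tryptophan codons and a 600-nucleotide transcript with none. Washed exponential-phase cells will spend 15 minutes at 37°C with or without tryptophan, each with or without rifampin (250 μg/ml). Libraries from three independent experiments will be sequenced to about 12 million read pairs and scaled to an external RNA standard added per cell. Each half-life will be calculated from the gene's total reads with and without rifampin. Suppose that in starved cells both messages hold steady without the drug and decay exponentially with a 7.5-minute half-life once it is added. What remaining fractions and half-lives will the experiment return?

Start with the RNA still being made when the drug arrives. Rifampin blocks initiation but lets engaged polymerases finish, which could make your longer message look more stable. At roughly 20 to 40 nucleotides per second, it takes one to two minutes to complete, against 15 to 30 seconds for the short one. Reads across a whole gene experience about half that delay, which would give apparent half-lives of roughly 7.8 to 8.0 minutes and 7.6 minutes. A substantial difference would need a lag of several minutes, and your supposition of exponential decay from the moment of addition excludes that.

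Next, the messages are translated and degraded. Ribosomes stalled at tryptophan codons could shelter pieces of the long transcript, and total gene reads would count those pieces along with intact molecules. To raise its apparent half-life even to 10 minutes, about a tenth of all the starting sequence would have to persist as extra fragments long enough to enter the library. Cleavage products are usually cleared quickly, and nothing you describe indicates such a pool. It would show up as uneven coverage in the rifampin samples.

The survivors then pass through extraction and sequencing. The long message gives about four times as many fragments per molecule and may be recovered with a different efficiency, but both factors cancel when you divide each gene by itself. The shrinking mRNA pool under rifampin would inflate each survivor's share of reads, but your per-cell external standard corrects that. Because both messages hold steady without the drug, the untreated 15-minute sample is a valid stand-in for time zero.

Fifteen minutes is two half-lives, so in starved cells you should get about 25% remaining for both messages, and 15 × ln 2 / ln 4 returns about 7.5 minutes for each. The values for cells given tryptophan do not follow from these assumptions.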